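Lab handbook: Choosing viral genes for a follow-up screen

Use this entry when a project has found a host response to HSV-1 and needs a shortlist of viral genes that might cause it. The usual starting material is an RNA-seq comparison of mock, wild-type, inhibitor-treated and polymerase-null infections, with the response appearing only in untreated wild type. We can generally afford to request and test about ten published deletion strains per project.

Most people would begin by ordering late-gene deletions. However, polymerase blocks also reduce viral RNA overall, so that shortlist may miss the cause.

1. Repeat the comparison with an ICP4 mutant. It transcribes immediate-early genes abundantly without replicating, which helps separate expression from replication.
2. Verify it by genome qPCR and assay the response two ways. A positive result means neither replication nor normal late expression is essential.
3. Add spike-ins to equal total RNA from every condition before ribodepletion, and confirm steady rRNA. Compute 1,000,000 × viral reads/spike-in reads, because host shutoff skews library totals.
4. If the mutant induces, shortlist transcripts higher in every inducing infection than in the polymerase-null. If it fails, late genes remain plausible, but low expression is not excluded unless a nonreplicating condition reaches inducing RNA levels.
5. Compare deletions with their parental strains. Stop-codon mutants retain potentially active RNA.
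6. If no deletion matters and the response follows total viral RNA, provisionally favor quantity. This evidence is indirect, and redundancy or a mutant-specific route remains possible.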